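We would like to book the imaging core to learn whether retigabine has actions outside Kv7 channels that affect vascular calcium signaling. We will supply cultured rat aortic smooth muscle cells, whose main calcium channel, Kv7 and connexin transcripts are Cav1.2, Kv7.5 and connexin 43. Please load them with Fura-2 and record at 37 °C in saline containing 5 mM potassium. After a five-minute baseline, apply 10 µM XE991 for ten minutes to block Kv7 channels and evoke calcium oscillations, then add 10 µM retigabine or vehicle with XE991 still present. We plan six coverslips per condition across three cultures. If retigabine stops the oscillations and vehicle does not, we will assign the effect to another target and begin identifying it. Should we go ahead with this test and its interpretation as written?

What must be true for me to assign the effect to another target? XE991 must leave essentially no Kv7 current for retigabine to recruit.

Does 10 µM ensure that here? That concentration suits Kv7.2/7.3 channels, which are half blocked at around 1 µM or less. These cells mainly express Kv7.5, which needs roughly 60 µM. Simple binding gives 10/(10 + 60), or about 14% block. I treat that as rough, because inhibition depends on channel state, exposure time and subunit partners, and labs disagree on how much Kv7.5 current this dose leaves for retigabine to recruit, but I cannot assume complete block.

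Could the channels be more sensitive Kv7.4/7.5 heteromers? Some could, since transcripts do not establish channel composition, but nothing stated excludes a substantial Kv7.5 population.

Wouldn't the oscillations prove that the blocker worked? They would suggest only that it removed enough current to cross threshold. In cells with high input resistance, partial block can do that. Retigabine could then open the remaining Kv7.5 channels, repolarize the cells and close Cav1.2, with connexin 43 spreading the effect. The oscillations would stop through Kv7 itself, and neither vehicle nor replication would expose the mistake.

Why not simply raise XE991? Near-complete block could require hundreds of micromolar, risking effects on other channels. I would rather remove the ability of potassium channels to hyperpolarize the cells. High external potassium holds the membrane near a depolarized potassium equilibrium potential, so opening more Kv7 channels changes voltage little while Cav1.2 still admits calcium.

Would I go ahead as written, then? No. I would use the booking to compare retigabine with vehicle on the sustained calcium signal in about 80 mM potassium, substituted for sodium. My two precautions would be nifedipine, to confirm that the signal can be inhibited, and an unrelated potassium channel opener, to check that it no longer responds to that mechanism. Suppression by retigabine would then support another target, whereas no effect would leave actions specific to oscillations untested.

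I expect retigabine could well stop the original oscillations while doing much less in high potassium. I am only moderately sure of that outcome, but confident that stopping them alone would not justify a target search.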